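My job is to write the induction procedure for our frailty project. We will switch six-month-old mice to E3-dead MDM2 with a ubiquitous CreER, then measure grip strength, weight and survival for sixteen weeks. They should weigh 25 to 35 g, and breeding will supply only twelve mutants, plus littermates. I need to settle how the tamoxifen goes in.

What else does induction do to these animals? It imposes a physical and chemical burden just as I turn up their reaction to burdens. A method earns its reputation for gentleness in ordinary subjects, and that reputation may fail in sensitized ones. Treating the littermates identically won't warn me, since they have only one of the two ingredients for injury.

In this project the heightened reaction comes from accumulating p53. The burden, if I follow habit, is oil and tamoxifen in the peritoneal cavity, which probably stresses the neighbouring intestine. I could lose my twelve mutants to humane endpoints early on, and report that adults cannot live without the ligase.

Reasoning alone wouldn't tell me which route is safer, but there is a little direct evidence for this allele. Intraperitoneal dosing can badly damage the mutant gut, while the same amounts given subcutaneously allow survival for months with similar recombination.

I'll therefore specify subcutaneous injection and check that our protocol covers it. At 20 mg/mL, that means 150 µL (3 mg) on the first day and 100 µL (2 mg) on each of the next three, at different sites on the back. A few mutants and Cre-positive wild types will go first, weighed daily. I'll verify switching early and again at the end, so that survival can't be explained by unswitched cells.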